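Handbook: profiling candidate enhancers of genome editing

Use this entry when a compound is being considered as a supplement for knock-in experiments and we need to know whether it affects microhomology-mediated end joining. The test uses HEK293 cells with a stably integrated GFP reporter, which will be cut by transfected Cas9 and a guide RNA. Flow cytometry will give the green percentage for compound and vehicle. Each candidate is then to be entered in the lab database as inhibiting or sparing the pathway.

The green count combines cells that repaired a Cas9 break with cells that fluoresce for other reasons, and the percentage does not separate them. A compound that shrinks the first group while enlarging the second can look inactive. Birabresib is known to raise nuclease-independent fluorescence in U251 EJ2-GFP cells. The effect isn't established beyond that case, so we test for it with each candidate in our own line.

1. Give every candidate a well without Cas9, next to a vehicle well without Cas9. This is the essential step, because only a sample containing the candidate can reveal its background. A reference inhibitor cannot stand in for it.
2. Run the usual compound and vehicle wells with Cas9 at the same time. Keep dose and exposure identical, so that the background measurement applies to the assay.
3. Analyze the wells without Cas9 first. Weigh any increase in GFP-positive percentage against the signal that Cas9 normally induces, since that determines how much it could distort the result.
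4. If background is unchanged, classify the candidate from the wells with Cas9. The standard comparison is sound in that case.
5. If the increase is sizable, record the readout as confounded. Further repeats and transfection correction will not rescue it, because neither removes the added fluorescence.
6. Move confounded candidates to pre-cut, non-replicating reporter plasmids. A 2-hour pretreatment, followed by transfection and flow cytometry 24 hours later, works in U251 and SF295 cells, so start from that schedule. This is a workable alternative, though plasmids have not been established as immune to drug-induced background.
7. Include a transfection marker, and transfect wild-type fluorescent protein plasmids in parallel under every treatment. Normalize to both, because compounds can alter uptake and expression.
8. Enter the result with the assay that produced it, so that readers know which substrate was repaired. Accept an entry of "spares the pathway" only after the candidate's well without Cas9 has been read.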